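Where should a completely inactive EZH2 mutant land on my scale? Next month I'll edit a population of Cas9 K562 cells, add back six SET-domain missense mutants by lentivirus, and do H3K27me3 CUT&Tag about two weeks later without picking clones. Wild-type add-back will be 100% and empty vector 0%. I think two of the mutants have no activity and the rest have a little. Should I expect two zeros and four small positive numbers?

Expect the inactive pair to fall below zero, while the weak four could look inactive. In bulk K562 knockouts at two weeks, empty vector leaves more H3K27me3 CUT&Tag signal than rescue with catalytically dead EZH2 Y731F. If your mutants share that dead rescue's background, your scale subtracts too much from all six.

EZH1 might compensate when EZH2 is absent, or the population might retain working EZH2 that an inactive protein suppresses. A dead rescue is a useful matched control either way.

So include Y731F in the same backbone and the same run, sort for matched expression, and keep your empty-vector arm. Check that the mutants express and assemble normally. From normalized signals, work out 100 × (mutant − Y731F)/(wild type − Y731F). An inactive mutant that behaves like Y731F should now land near zero, and one with detectable activity above it.

Put empty vector through that calculation too. If it comes out at zero, use either baseline. If it is higher, as expected, make Y731F your 0% and show empty vector next to it.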